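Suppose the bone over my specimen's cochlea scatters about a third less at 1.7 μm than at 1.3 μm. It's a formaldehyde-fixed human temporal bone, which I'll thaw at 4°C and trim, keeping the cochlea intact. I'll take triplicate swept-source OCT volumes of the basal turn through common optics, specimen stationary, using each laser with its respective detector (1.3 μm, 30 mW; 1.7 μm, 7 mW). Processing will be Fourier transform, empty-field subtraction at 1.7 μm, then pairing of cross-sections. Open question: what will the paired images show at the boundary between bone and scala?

Let's put the losses beside the gains. Going from 30 mW to 7 mW costs us about 6 dB, and the longer-wavelength detector may cost a few more. Water also absorbs more at 1.7 μm, roughly 0.6 per mm against 0.13. Could those penalties erase the scattering advantage?

Dense bone contains relatively little water, so we'll allow roughly 0.2 per mm of extra absorption. If effective scattering attenuation is roughly 3 per mm at 1.3 μm, removing a third saves 1 per mm. Our net round-trip gain is then about 7 dB per millimetre, repaying the instrument penalty after roughly 1 to 1.5 mm. That is comparable to the bone thickness over the basal turn, so the boundary signals should stand similarly far above detector noise. Fluid in the scala absorbs only after light has passed that boundary.

But seeing an edge also depends on how dark its far side looks. Light scattered repeatedly in bone travels extra distance, so OCT places it too deep, spreading haze into a lumen that should be nearly black. More power brightens that haze along with the edge. Lower scattering reduces it, and extra absorption preferentially removes those long paths. Empty-field subtraction removes fixed instrument artefacts, so it would not create this specimen-dependent difference.

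We should therefore expect a more distinct bone-to-scala boundary at 1.7 μm, with a cleaner drop into a darker lumen. At 1.3 μm, superficial bone should give a stronger signal, but that signal will trail across the boundary and blur it. Where the bone is thickest, we may lose the boundary in both images.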